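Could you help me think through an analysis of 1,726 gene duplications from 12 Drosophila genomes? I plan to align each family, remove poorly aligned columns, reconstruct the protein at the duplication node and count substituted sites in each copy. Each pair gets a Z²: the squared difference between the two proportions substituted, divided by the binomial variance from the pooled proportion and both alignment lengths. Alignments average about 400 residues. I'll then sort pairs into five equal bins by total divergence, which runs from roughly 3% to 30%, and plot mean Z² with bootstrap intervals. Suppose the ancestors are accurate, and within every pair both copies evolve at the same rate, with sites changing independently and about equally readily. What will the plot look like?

The counts set the scale. With 400 residues, 3% total divergence means roughly 12 substituted sites per pair, or six per copy, and 30% means roughly 120, or 60 per copy. The typical chance difference between copies grows from about 3.5 sites to about 10, but the binomial denominator is designed to absorb that growth.

The first concern is that small counts, or binning on the same total that supplies the variance, could bias Z². For two copies of length n with T substituted sites between them, equal rates make every allocation of those sites among the 2n positions equally likely. The expected squared difference in counts is then T(2n − T)/(2n − 1), while the pooled variance on that scale is T(2n − T)/(2n). Their ratio is 2n/(2n − 1), about 1.001, for any nonzero T in this range. Small counts make Z² discrete, but neither they nor sorting by the total shifts its mean. A pair with no substitutions would be undefined, but such pairs fall below the stated range.

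The second concern is saturation. At about 15% substituted per copy, repeated hits conceal roughly 8% of events. However, the statistic counts whether each site differs from its ancestor, and that remains binomial with the same probability in both copies. Strong rate differences among sites would make the binomial variance too large at high divergence, but the assumption of about equal changeability excludes that.

The plot should therefore be flat, with mean Z² close to 1 in all five bins. Each bin holds about 345 pairs and Z² has a variance near 2, giving a standard error of roughly 0.08 and 95% bootstrap intervals of about ±0.15. Points will scatter mostly between 0.85 and 1.15, with no systematic trend with divergence.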